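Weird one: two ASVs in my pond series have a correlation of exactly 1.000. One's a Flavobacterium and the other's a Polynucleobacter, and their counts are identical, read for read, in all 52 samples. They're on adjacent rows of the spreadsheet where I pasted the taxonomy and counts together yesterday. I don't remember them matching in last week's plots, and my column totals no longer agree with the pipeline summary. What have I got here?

Almost certainly you have a paste error, with one ASV's counts duplicated into the neighbouring row. Even tightly linked organisms wouldn't match read for read across 52 samples, because sampling noise alone would separate them. The changed totals and last week's plots both point to yesterday's edit.

Look up both ASVs by ID or sequence in the untouched pipeline output, then subtract the pipeline totals from your spreadsheet totals for each sample.

- If the excess equals the duplicated counts, an extra copy of that row was inserted.
- If the difference equals the duplicated counts minus the other ASV's original counts, one row overwrote the other.
- If neither fits, several rows are probably affected, perhaps from pasting into a sorted or filtered sheet.

Whichever it is, rebuild the table, because an inserted row can leave every name below it attached to the wrong counts. Join taxonomy to counts by ASV ID, using left_join in R or XLOOKUP in Excel. Check that the IDs are unique, the row count matches the original and all 52 totals agree with the final pipeline step. If you saved over the export, regenerate it from the pipeline's saved feature table.

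Then rerun anything made from yesterday's sheet, including relative abundances for the other taxa, since the wrong totals affect those too.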